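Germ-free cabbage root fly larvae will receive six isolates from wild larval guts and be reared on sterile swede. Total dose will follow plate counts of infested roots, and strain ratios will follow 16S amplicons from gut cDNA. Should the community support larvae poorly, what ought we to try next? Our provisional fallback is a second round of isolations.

The fallback questions the ingredients but trusts the amounts, which come from an indirect measure of cell number. Such measures overweight whichever cells yield most signal. With cDNA, ribosome-rich taxa may be oversupplied, or wrongly ranked first, and new isolates would inherit the same faulty ratios.

In onion maggots, identical strains can be supportive in DNA-based proportions yet worse than no bacteria in RNA-based ones. Results elsewhere are inconsistent, so for this fly it is only a suspicion.

I would use DNA for the initial recipe. Failing that, make reproportioning the first fallback. Sequence DNA and RNA from the same gut pools, compare the leading taxa at equal read depth, and remix the existing strains by their DNA shares. Check survival and weight against germ-free and natural-community controls, and try reducing the dominant member before isolating anything new.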